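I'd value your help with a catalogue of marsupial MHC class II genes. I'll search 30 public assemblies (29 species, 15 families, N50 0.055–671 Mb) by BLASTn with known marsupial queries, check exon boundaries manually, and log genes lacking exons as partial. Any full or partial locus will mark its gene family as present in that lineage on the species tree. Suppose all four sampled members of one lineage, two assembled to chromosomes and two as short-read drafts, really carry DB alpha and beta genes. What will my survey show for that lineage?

Let's follow a DB gene from the animal to our tree. During extraction its chromosome is broken up, and it then waits in a tube before being sequenced. Those steps leave its sequence intact across many overlapping copies. Its awkward moment comes at assembly, when it sits among similar class II relatives. With short reads, it may be split between contigs, merged with a close copy or left out.

Could that erase it from the lineage? If it is split, a recognisable exon still earns a partial entry, which we count as presence. If it is merged with another DB copy, we lose copy number but keep the family. For a false absence, every identifiable piece would have to vanish from all four assemblies, including two at chromosome level. That is very unlikely.

Next our gene sits unchanged in the database until a query arrives. Could it be too diverged to be recognised? Its peptide-binding exon may vary considerably, but its conserved immunoglobulin-like exon should readily match a marsupial query by BLASTn. A tiny fragment might be hard to assign to DB, but the better assemblies should supply enough sequence to settle that.

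So our survey should show DB alpha and beta as present in that lineage. We will probably find complete loci in the chromosome assemblies and complete or partial ones in the drafts. Even a miss in one draft would leave the lineage call correct.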